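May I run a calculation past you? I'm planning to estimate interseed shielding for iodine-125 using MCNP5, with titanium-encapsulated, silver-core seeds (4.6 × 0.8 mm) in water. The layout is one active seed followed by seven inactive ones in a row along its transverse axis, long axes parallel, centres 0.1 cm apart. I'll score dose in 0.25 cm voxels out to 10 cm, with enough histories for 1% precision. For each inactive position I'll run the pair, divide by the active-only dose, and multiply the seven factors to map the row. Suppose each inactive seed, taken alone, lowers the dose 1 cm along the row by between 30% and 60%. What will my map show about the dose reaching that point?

Let's put the active seed at zero, the inactive ones at 0.1 to 0.7 cm, and our voxel at 1 cm. Each pair gives a factor between 0.4 and 0.7. Multiplying seven gives between about 0.0016 and 0.08, so the map will say that only 0.2% to 8% of the dose arrives.

That multiplication assumes each seed removes the same fraction of the surviving photons as it did of the original field. So let's draw the rays. At iodine-125 energies, a silver core roughly half a millimetre thick stops most photons that cross it. Why, then, does one seed remove only 30% to 60%? Our voxel is 2.5 mm wide and the seed only 0.8 mm, so we are averaging deep shadow with partly illuminated water, and adding photons scattered around the seed. What survives has mostly bypassed the core.

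Now we add the other six. The nearest seed subtends the largest angle, and the more distant ones sit almost entirely within its shadow. Each blocks plenty when simulated alone, but in the row it mostly blocks paths that are already blocked. Our product counts the same loss up to seven times. The extra seeds do intercept some scatter and some rays that crossed only titanium, but they would have to remove most of the remaining dose to rescue the product, and they cover too little of the surrounding water for that.

The map will therefore show a 92% to 99.8% reduction that greatly overstates the shielding. We should expect the true voxel dose to be near, and somewhat below, that for the strongest single shield. If that seed removes 60%, roughly 30% to 40% would remain. We should simulate all eight seeds together and divide by the active-only run, using finer voxels if we want the deeper, narrow shadow on the axis itself.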